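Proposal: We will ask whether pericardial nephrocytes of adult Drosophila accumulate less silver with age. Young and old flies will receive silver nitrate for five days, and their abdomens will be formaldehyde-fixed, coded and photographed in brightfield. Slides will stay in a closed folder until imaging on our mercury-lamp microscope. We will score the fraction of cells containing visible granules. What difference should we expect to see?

Review: Scorer bias would be the standard objection, but the coding answers it.

My concern is that a cell counts as positive only if its contents have enough colour to be seen. Where light itself deepens that colour, protected specimens can be well loaded and still look blank.

Here the folder keeps the silver in whatever state fixation leaves it. If that is pale, both ages will score too low, and a true decline could shrink or vanish. I wouldn't trust a finding of no difference.

In fixed larval garland cells, silver inclusions can be just yellowish until roughly 10 seconds of mercury light through a DAPI filter browns them permanently, probably by forming metallic silver. Adult pericardial cells may behave likewise, but that needs testing.

Please photograph spare silver-fed tissue before UV and after 5, 10, 20 and 40 seconds in total, alongside tissue from flies given no silver, which should develop no brown granules. If the inclusions start dark, expect little benefit. If they darken, take the shortest time that completes the change and apply it to every field at both ages, with unchanged optics, before brightfield photography.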